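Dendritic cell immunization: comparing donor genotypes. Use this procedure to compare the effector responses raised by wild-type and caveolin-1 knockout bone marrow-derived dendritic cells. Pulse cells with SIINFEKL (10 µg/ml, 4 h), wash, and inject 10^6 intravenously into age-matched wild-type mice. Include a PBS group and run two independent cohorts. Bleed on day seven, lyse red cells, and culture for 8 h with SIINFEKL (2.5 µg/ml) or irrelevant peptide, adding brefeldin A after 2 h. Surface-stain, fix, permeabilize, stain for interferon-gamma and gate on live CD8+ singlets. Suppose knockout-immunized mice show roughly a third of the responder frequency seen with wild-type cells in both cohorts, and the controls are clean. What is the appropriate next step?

Record that caveolin-1 knockout dendritic cells raise a weaker SIINFEKL-specific CD8 effector response, about a third of wild type by interferon-gamma responder frequency, and move on to finding which dendritic cell function is impaired. Report values for individual mice after subtracting the irrelevant-peptide background, with cohort included in the analysis.

The result supports this step because it repeats in independent cohorts, the PBS group shows that the response requires immunization, and the irrelevant peptide shows that it is antigen-specific. All recipients are wild type, so the difference traces to the injected cells.

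Cytokine staining does miss specific T cells that fail to respond to restimulation, so the knockout group could have fewer specific cells or a similar number with fewer able to make interferon-gamma. That distinction would matter for a claim about clonal expansion. Here the comparison is of effector responses, and either explanation means that a smaller share of CD8 cells became functional effectors. The assay also treats the groups equally: both contain wild-type T cells given saturating peptide, presented by the recipients' own blood cells, so restimulation does not depend on the donor dendritic cells. Tetramer staining is not needed before accepting the result.

For the follow-up, compare the two dendritic cell preparations for viability, CD80, CD86 and CD40 expression, and surface H-2Kb–SIINFEKL after pulsing. Test their ability to stimulate OT-I cells in culture, then inject differently labelled wild-type and knockout cells together and measure their arrival and persistence in the splenic T cell zones over the first day or two. Weak stimulation in culture would point to presentation or costimulation, while normal stimulation with fewer cells in the T cell zones would point to trafficking or survival.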